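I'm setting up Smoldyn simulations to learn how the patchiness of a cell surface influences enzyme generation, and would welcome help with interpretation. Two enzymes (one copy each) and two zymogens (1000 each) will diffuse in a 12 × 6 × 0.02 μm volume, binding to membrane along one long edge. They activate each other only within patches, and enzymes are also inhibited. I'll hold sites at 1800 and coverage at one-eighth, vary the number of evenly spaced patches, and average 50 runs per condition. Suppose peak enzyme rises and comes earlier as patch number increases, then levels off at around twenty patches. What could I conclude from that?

Diffusing molecules find many scattered targets more readily than one large target of equal area, until neighbouring targets compete and the boundary captures almost as well as a uniform one. At twenty patches, your spacing is 0.6 μm against a 6 μm depth, so little is left to gain.

Could the thin geometry create this curve? Diminishing returns also arise in three dimensions, so it should mainly affect the size of the gain and where it flattens.

You could conclude that dispersing a fixed number of sites makes enzyme generation faster and stronger in your model, consistent with improved diffusive capture that eventually saturates. The value of twenty belongs to your dimensions and rate constants.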